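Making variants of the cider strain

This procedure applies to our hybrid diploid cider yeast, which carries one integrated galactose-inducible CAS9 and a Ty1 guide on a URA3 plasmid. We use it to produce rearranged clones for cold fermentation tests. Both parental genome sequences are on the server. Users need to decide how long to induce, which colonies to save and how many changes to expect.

1. Give two to four hours of galactose, then plate on glucose. Expect around three alterations per clone, apart from aneuploidy. Days of induction yield about the same, because survivors have mostly lost CAS9 and stopped changing.
2. If continuous induction is necessary, plate a thousandfold more cells, since persistent cutting is usually lethal.
3. Test for CAS9, and save negative clones too. Cutting probably drives the loss, so they generally carry other alterations. Record the event that removed CAS9 separately, as it was selected.
4. Cure the guide plasmid before analysis, because expression leaks on glucose.
5. Sequence a small batch first, as the expected yield is poorly established across strains. Treat paired terminal deletions and duplications as one candidate rearrangement, and confirm with long reads, which also reveal balanced events.
6. Check that deletion and duplication breakpoints fall in Ty1, as targeted cutting predicts. Most loss-of-heterozygosity boundaries will lie elsewhere.
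7. Calculate approximate rates as events divided by clones, assuming one division. Use pulsed cultures only, because nobody knows how long continuously induced survivors were actually cutting.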